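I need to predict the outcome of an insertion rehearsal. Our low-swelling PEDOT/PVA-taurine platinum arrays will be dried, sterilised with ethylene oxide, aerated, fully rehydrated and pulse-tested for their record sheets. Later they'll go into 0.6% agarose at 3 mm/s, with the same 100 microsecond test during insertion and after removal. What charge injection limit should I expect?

I'd be carrying a recorded value forward, which misleads when manufacturing steps change a part after its measurement. Drying and sterilisation tend to lower this coating's limit, so a sheet filled in before them would make me predict too high and blame the shortfall on insertion.

Our sheets, however, get filled in after sterilisation and rehydration. Any such loss is already in the number, and agarose insertion at 2–6 mm/s normally adds little change.

I'll predict roughly the recorded value for each array, run the rehearsal as written and compare directly with the sheets, finishing with the routine look for detached coating.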